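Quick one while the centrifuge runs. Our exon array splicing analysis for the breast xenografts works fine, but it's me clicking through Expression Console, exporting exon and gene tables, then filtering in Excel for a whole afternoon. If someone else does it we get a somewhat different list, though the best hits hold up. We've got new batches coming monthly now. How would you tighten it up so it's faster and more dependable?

I'd replace the clicking and Excel with one R script that takes a folder of CEL files and a sample sheet, then produces a QC report and ranked hits. Expect a few days to set it up and minutes of your time per batch. The differing lists probably come from small choices in settings and filtering, so write yours down first.

Use Analysis Power Tools, formerly Affymetrix Power Tools, for the processing, since it runs the same algorithms as Expression Console. Have the script call apt-probeset-summarize for rma-sketch at exon and gene level on core probesets, plus DABG. Stick to RMA for both, since pairing PLIER exons with iterPLIER genes can make expression changes look like splicing. Sensible filters are DABG p below 0.05 in at least half of one group, gene expression in both groups, and no cross-hybridizing probesets. Test with limma's diffSplice, starting at an FDR of 0.05 and an absolute log2 splicing index above 0.5. Flag genes changing more than threefold, and automatically plot exon profiles for the top hits.

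The sample sheet should hold tumor model, treatment, mouse, passage and batch. Put controls in every batch and include batch in the model. RMA values shift when you add arrays, so analyze each month on its own for a quick look, then reprocess everything together for dated, combined releases. The report should show intensity distributions, RLE plots and PCA, with exclusion rules agreed beforehand. Add a plot of splicing index against gene log fold change, which should be roughly flat. Since these are xenografts, also flag probesets that match mouse transcripts, because varying stromal content can mimic splicing.

Keep the script in Git, lock package versions with renv, and save the annotation files alongside it. Run an old batch first to confirm your best hits return, then have a colleague run it and check that they get an identical list.

If you'd rather stay entirely in R, oligo can do the preprocessing. If nobody wants to maintain code, Transcriptome Analysis Console with fixed settings and a one-page protocol gets you much of the benefit.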